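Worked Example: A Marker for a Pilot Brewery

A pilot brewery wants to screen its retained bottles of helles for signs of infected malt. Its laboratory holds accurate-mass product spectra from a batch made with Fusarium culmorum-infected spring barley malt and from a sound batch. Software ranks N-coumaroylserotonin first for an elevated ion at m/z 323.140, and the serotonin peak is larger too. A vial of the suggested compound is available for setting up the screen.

Before tuning on that vial, compare its acyl fragment with the beer's. The standard yields coumaroyl, m/z 147.044. The marker in such beer can instead yield cinnamoyl, 131.050, because one oxygen resides on the amine side. Both are C19H18N2O3, and neither the software ranking nor abundant serotonin tells them apart. Spike the extract with the standard: two peaks with different acyl ions exclude the suggested name. Then optimize 323.1 → 131.05 on the extract and report relative responses for a putative oxygenated cinnamoyl-serotonin derivative. Other malts are largely untested and need the same check.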